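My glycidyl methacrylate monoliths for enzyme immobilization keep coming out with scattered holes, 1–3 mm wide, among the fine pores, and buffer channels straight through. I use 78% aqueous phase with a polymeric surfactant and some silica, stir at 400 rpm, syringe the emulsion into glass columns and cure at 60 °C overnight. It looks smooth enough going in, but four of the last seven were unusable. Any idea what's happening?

My best bet is trapped air, whipped in during stirring or introduced when loading the syringe. The emulsion is too stiff to release bubbles and too opaque to show them, and they expand at 60 °C. Keep the paddle submerged, degas both phases beforehand, and backfill the syringe. Spin it capped at about 100 g for a minute or two, then fill each column from the bottom through wide tubing, keeping the tip buried.

The next candidate is coalescence before gelation, since glycidyl methacrylate is polar enough to make these emulsions fragile when hot. For that, include 1 to 2% calcium chloride in the water and, if necessary, use redox initiation at room temperature. Persulfate with a little TEMED works, but add the amine last and fill promptly.

To distinguish them, split one batch into spun and unspun columns, and hold a third, initiator-free portion at 60 °C. If spinning removes the holes, it was air. Water pockets growing in the heated portion point to coalescence. If that persists despite a cooler cure, replace some glycidyl methacrylate with a more hydrophobic monomer.

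Run a dye pulse through each column before committing enzyme. It will also reveal any shrinkage gap at the glass, which you can prevent by pretreating the columns with a methacrylate silane.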